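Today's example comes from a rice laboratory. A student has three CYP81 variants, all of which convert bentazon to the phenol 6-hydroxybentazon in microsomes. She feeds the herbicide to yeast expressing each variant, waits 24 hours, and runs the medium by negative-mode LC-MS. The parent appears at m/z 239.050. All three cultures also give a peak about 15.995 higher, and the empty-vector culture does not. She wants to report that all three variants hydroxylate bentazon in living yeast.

Can she? Before answering, ask whether a day in yeast is likely to carry her product on to an acid. That happens when hydroxylation creates a primary alcohol, typically from a methyl group on an aromatic ring. The alcohol exchanges with its aldehyde, and the aldehyde is drawn off almost irreversibly as carboxylic acid. With a substrate such as pinoxaden, you can then search for the alcohol and find nothing, although the enzyme worked.

Now look at what she is making. It is a phenol. The carbon bearing the new hydroxyl belongs to the aromatic ring and has no hydrogen to give up, so the route through aldehyde to acid is closed. The ordinary search for one added oxygen is the right one, and she can finish in the ordinary way.

First, she extracts the product ion, near m/z 255.045, using the same narrow mass window for every sample. Second, she checks that the peak recurs in replicate cultures and stands clear of the empty-vector trace. Third, she runs authentic 6-hydroxybentazon and compares retention time and fragments, because mass alone will not tell her which position carries the oxygen. If those agree, she has her answer. She has no reason to hunt for an acid or to add early samples in pursuit of a vanishing alcohol.

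Does she need another assay? You would ask for one if she were calling a variant inactive on the strength of cells alone or microsomes alone. But every variant is positive in both, so there is nothing to resolve.

She should simply keep her claim to turnover. A taller peak might reflect better expression, and comparing specific activities would take microsomes with quantified P450. With the product's identity confirmed, she can write that all three variants hydroxylate bentazon in living yeast.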